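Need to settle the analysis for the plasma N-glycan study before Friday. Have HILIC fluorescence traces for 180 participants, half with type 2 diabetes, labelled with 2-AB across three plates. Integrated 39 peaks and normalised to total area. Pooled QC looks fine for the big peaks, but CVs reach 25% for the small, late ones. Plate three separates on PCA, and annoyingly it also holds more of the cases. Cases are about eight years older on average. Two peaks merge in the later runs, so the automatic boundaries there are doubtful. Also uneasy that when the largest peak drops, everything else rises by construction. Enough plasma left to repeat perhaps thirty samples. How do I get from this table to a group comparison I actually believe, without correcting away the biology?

I'd analyse log-ratios, with diabetes, age and plate in one model. That estimates the disease effect within plates, provided each holds both groups, whereas removing plate effects beforehand can erase biology.

1. Sum the two merging peaks in every sample, and inspect plate three's integration for retention drift.
2. Before testing, flag peaks with within-plate QC CVs above about 20% as exploratory, or combine related ones.
3. Replace any zeros with a small value and take centred log-ratios of the reliable peaks. These remain relative, so add a few prespecified ratios, such as galactosylated to agalactosylated, in which total area cancels.
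4. Regress each on diabetes, age, sex and plate, reporting confidence intervals and Benjamini-Hochberg adjusted P values. Add BMI separately, since it overlaps with the biology, and skip ComBat.
5. Repeat without plate three, within each plate and within the overlapping age range. Believe effects that keep their direction and rough size, even if significance fades.
6. Use the thirty repeats for five cases and five controls per plate, age-matched, randomised and prepared together with pooled QCs. If plate three's offset disappears, it was technical.

You can settle this by Friday and let the repeats follow. Look first at whether plate three's QCs shift with its samples on the PCA, which would already indicate a batch effect.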